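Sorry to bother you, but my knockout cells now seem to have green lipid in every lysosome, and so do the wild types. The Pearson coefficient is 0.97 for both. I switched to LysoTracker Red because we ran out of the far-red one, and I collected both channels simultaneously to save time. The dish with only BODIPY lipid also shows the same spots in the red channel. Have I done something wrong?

The red spots are almost certainly BODIPY signal leaking into the LysoTracker channel, and your BODIPY-only dish was exactly the right control to catch it. Green BODIPY has an emission tail that reaches the red detector, and it also emits red when concentrated in membranes. Collecting simultaneously therefore compares the lipid with itself, giving 0.97 in both genotypes.

It's easily fixed on the next run:

1. Acquire sequentially, using 488 nm alone for green (about 500 to 540 nm) and 561 nm alone for red (about 580 to 630 nm). On a scanning confocal, switch by line so lysosomes don't move between channels.
2. Image the BODIPY-only dish first at your experimental settings. Its red channel should now be essentially blank. If spots remain, check that the 488 laser is really off during red collection, then try less lipid.
3. Check a LysoTracker-only dish in green too. Use about 50 nM and gentle illumination, because LysoTracker Red can photoconvert to a green form.

If crosstalk persists, borrow some far-red LysoTracker, or load lysosomes overnight with Alexa Fluor 647 dextran and chase for a few hours.

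I'd repeat the experiment rather than try to correct these images. They can't tell you whether the genotypes differ, so your hypothesis is still open.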